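A droplet of insecticide in ethanol can leave a citrus psyllid unharmed, although the same dose kills when it contains a trace of Tween-80. The surfactant probably improves spreading and uptake on the insect's wax.

Lysozyme, too, can disappoint on intact bacteria, leaving wall-binding proteins to contaminate a purification. It probably digests the wall better once detergent has exposed it. In both cases, the response seems limited by what the reagent can reach.

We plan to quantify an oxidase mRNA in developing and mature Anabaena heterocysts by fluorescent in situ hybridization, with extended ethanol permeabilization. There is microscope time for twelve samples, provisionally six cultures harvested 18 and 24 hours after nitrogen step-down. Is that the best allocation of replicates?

The heterocyst envelope probably obstructs probes much as wax obstructs insecticide. Replicating the 24-hour harvest would then only make a false disappearance look convincing. The known way around it here is timing, whereas those cases call for detergent: labeling is dependable until about 20 hours, lost at 24 and back in mature cells at 48.

1. Use three independent cultures, each sampled at 18, 24, 36 and 48 hours. The 36-hour point is exploratory.
2. Complete the series even when the 24-hour heterocysts are blank.
3. Classify cells by pigment and brightfield envelope before viewing probe signal. Late positives need not be new proheterocysts.
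4. Report the fraction labeled per class, time and culture, and never average the 24-hour blanks into mature-cell expression.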